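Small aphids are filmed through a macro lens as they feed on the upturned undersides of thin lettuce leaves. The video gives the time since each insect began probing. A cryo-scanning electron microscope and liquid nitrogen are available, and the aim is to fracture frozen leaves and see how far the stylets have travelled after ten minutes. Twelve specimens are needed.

An image records feeding depth only if the stylets stay put until frozen. They are attached to an exposed body, so a nitrogen stream that sweeps the aphid away tends to extract them. The cold must therefore arrive without the impact, and a thin leaf conducts heat while blocking liquid. It follows that you should invert the leaf, let the aphid hang below, and pour on top. Retention is still only about a third to a half, so twelve specimens require 24 to 36 freezes before fracture losses. The benefit is unmeasured, so run a pilot.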